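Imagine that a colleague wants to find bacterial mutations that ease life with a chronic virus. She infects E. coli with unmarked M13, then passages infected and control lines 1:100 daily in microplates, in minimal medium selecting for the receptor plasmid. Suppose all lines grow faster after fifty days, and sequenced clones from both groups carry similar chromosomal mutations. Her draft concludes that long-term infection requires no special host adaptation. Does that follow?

Shared mutations and faster growth arise when bacteria adapt to the same medium, with or without a virus. Meanwhile, this transfer regime can leave most initially infected populations free of M13, and selecting for the plasmid does not guarantee infection. She may therefore have compared two groups that were both uninfected for much of the experiment.

She should first establish each line's infection history. For final populations and any frozen intermediates, controls included, she should spot 2 µl of filtrate on 0.7% LB top agar containing 200 µl of uninfected ancestor, then check negatives by phage PCR. Only lines that kept the phage bear on long-term infection.

If too few did, she should restart from phage-positive stock, freezing and testing regularly. Combining 196 µl medium, 2 µl culture and 2 µl of 1:100 overnight uninfected ancestor daily maintains M13. Controls need the same addition, since it brings ancestral genes as well as horizontal transmission.

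The conclusion should stay out of the draft until the sequenced lines are shown to have carried phage.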